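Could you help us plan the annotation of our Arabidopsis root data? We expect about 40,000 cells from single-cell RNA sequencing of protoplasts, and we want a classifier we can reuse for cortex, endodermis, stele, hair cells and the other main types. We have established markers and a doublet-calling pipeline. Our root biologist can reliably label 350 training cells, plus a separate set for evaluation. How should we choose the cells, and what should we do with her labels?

The choice that matters most is to give her the cells the model is most uncertain about. It can seem safer to select at the 75th percentile of uncertainty, away from any leftover doublets, but that consistently trains a worse classifier than random sampling. The procedure below consistently beats random sampling, though some of its gain may come from the starting cells. That ranking is established for cleaned single-cell RNA, single-nucleus RNA and mass cytometry data with 100 to 500 reliable labels, and your plan fits that description.

1. Run your doublet pipeline and remove the flagged cells before selecting anything.
2. Draw the evaluation cells at random and keep them out of training. Choosing them by uncertainty would bias the score.
3. Center and scale the log expression, and compute the first 20 principal components.
4. Cycle through the expected root types, each time taking the remaining cell with the highest mean expression of that type's markers. Stop at 20 cells and have her label them.
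5. Train a random forest on the labeled cells using those components.
6. For each unlabeled cell, calculate entropy as −Σ p log p over its predicted class probabilities. Have her label the 10 highest. Pass over a cell only if it is independently confirmed as a doublet or debris.
7. Retrain and repeat step 6 for 33 rounds in all, then report balanced accuracy on the evaluation cells.

If the preparation proves heavily contaminated or your budget grows beyond 500, the ranking may differ. In that event, simulate highest-entropy, 75th-percentile and random selection on labeled data with similar types and contamination. Give each the same 20 starting cells and your intended budget, and compare balanced accuracy on trusted held-out labels over ten splits. Use the winner, or random if they tie.

For clean data and 350 labels, go straight to the highest-entropy cells.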